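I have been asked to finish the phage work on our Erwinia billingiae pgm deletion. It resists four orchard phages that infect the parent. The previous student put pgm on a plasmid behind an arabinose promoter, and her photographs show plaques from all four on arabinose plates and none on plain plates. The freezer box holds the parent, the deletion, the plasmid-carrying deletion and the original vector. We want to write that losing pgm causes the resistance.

Her plates differ in two ways, since arabinose both turns on pgm and supplies a sugar to a sugar-metabolism mutant. It might restore plaques by itself. I see no route from arabinose around Pgm, but rescue can occur without a known route. A polysaccharide assay would not settle it either, because a trace of receptor may be enough for plaques.

So I first need the deletion carrying empty vector. I will plate it beside the parent and the complemented strain, with and without arabinose, and spot dilutions of each phage. Efficiency of plating is the titer on the test strain divided by the parent's titer on the same medium.

I will read the empty-vector deletion on arabinose first. If it resists while the complemented strain plaques, pgm gets the credit. If it recovers partly, pgm gets only the additional gain. If both are equally sensitive, I will reclone with the native promoter. Meanwhile, my summary will say that susceptibility returned on induction and that an effect of arabinose has not been excluded.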